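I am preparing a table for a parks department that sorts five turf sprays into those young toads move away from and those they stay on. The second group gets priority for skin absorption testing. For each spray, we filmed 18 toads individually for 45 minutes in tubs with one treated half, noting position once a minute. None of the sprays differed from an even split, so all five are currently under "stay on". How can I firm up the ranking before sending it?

Most people would first rescore the videos frame by frame and rank the sprays by their means or confidence limits. That would only describe the same 45 minutes in finer detail. Toads can take hours to settle on a resting place, so a spray they strongly avoid over a day can look neutral at first. Your intervals do not cap that later response.

Change all five entries to "no avoidance detected in 45 minutes; test too short to classify". Then film for about 24 hours, using infrared overnight. Noting position every 15 minutes will barely affect the means, although borderline effects may lose significance.

Ignore a narrow band along the midline, and express each toad's treated-side count as a percentage of its remaining positions. Test each spray against 50% with a Wilcoxon signed-rank test, controlling the false discovery rate across all five. Rank them only after confirming that toads visited both halves and cumulative percentages have stabilized.

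Tell the department that avoidance in tubs does not demonstrate safety on turf, so it cannot exempt a spray from absorption testing.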